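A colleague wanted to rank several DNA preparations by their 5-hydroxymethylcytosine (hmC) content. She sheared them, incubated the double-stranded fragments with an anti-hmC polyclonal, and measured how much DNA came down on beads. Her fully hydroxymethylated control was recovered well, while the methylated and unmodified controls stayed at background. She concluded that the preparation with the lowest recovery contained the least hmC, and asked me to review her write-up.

Reading recovery as hmC content is customary, but it assumes that every hmC is equally visible. In a duplex CpG, hmC faces plain C, methylcytosine (mC) or another hmC. An antibody can bind hmC/mC and hmC/hmC yet barely bind hmC/C, even at high concentration. Her weakest preparation might simply hold more of its hmC opposite C. The clean methylated control cannot exclude this, since mC can assist recognition without being bound itself.

I recommended repeating the immunoprecipitation on fully denatured DNA, with an IgG control. That sacrifices information about the partner strand, which her ranking does not need.

To interpret the existing data, she should titrate her antibody in gel shifts against otherwise identical, labelled single-CpG duplexes carrying hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C. Annealing with excess unlabelled strand keeps leftover labelled strands from mimicking duplex binding. If shifted/(shifted + free) is higher for hmC/mC than for hmC/C, with mC/mC near background, the partner matters. Evidence for this bias is limited to one polyclonal, so her lot may behave differently.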